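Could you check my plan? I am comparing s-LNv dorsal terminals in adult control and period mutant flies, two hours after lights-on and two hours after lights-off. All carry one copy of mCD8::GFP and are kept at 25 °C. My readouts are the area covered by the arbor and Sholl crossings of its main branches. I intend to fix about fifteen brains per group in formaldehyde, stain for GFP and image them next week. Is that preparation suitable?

Yes, go ahead and fix them. Fixation is a problem when you need to count the thin filopodia on s-LNv boutons, which it removes and which must be imaged in fresh, unfixed brains. Your readouts are arbor area and main-branch crossings, and fixed tissue serves both well. It also lets you collect many flies close to each time point.

Collect the genotypes side by side within a narrow window, protecting the night samples from light until fixation. Use the same fixation time, antibody mix and washes throughout. Mount the brains posterior side towards the objective, with spacers so that flattening does not inflate the area, and keep the confocal settings constant.

Code the files before outlining arbors and tracing branches. Centre the Sholl rings on the first dorsal branch point and use identical spacing for every image. With each brain as one replicate, test genotype, time and their interaction. You have already matched reporter dose and temperature, so the design needs no change.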